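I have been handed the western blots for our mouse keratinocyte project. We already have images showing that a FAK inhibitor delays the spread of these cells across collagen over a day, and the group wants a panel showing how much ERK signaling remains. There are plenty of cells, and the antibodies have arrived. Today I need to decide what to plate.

Above all, I need harvests at both one hour and 24 hours, each with its own vehicle wells. Asking what "remains" assumes a loss, but FAK inhibition can leave Caco-2 cells with extra phospho-ERK at both times, despite slower movement and reduced FAK phosphorylation. Elsewhere the signal drops or holds steady, so only my blots can settle what keratinocytes do. I will express phospho/total ERK relative to matched vehicle and test for change in either direction. FAK-pY397 will tell me whether the drug worked, even if the ERK bands darken.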